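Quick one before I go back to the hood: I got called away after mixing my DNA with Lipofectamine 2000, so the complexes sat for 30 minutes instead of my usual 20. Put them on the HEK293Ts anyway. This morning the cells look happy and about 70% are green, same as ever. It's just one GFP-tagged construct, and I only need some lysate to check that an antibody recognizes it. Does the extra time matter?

No, the extra ten minutes doesn't matter. Lipofectamine 2000 complexes are stable for hours at room temperature, and healthy cells at your usual 70% green tell you the transfection worked. Harvest today if they're bright, or at 48 hours if you'd like more protein.

For one well of a six-well plate, rinse gently with cold PBS, since 293Ts lift easily, and lyse in about 200 µL of RIPA with protease inhibitors for 20 minutes on ice. Spin at top speed for 10 minutes in the cold and keep the supernatant. Assuming this is for a western, 5 to 10 µg per lane should be plenty.

Run untransfected lysate alongside, and probe a duplicate lane with anti-GFP if you have it. Both antibodies should pick up the same band, about 27 kDa above your protein's normal size.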